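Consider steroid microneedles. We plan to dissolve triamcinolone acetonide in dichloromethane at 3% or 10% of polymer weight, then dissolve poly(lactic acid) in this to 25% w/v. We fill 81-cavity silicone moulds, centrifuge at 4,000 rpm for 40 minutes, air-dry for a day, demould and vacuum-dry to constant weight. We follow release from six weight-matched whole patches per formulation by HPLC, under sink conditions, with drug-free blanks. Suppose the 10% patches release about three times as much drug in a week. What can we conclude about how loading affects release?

We first compare the release with the amount of drug put in. Loadings of 3% and 10% of polymer weight correspond to about 2.9% and 9.1% of the dry patch. At matched weight, the higher loading therefore holds about 3.1 times as much drug, which is very close to the ratio released.

That comparison assumes that the patches contain what we intended, so we should consider whether moulding and centrifugation could lose or shift the drug. To mislead us, they would have to change the drug-to-polymer ratio of whole patches substantially, and differently for the two formulations. The drug goes in dissolved, and a bench centrifuge cannot sediment dissolved molecules. Any solution that spills or stays on the mould takes drug and polymer together, leaving their ratio unchanged, and the steroid does not evaporate with the dichloromethane. Some drug could crystallise or migrate as the solvent leaves, but it would remain in the patch, and we test each patch whole. Drying to constant weight and matching weights take care of differences in fill, while six replicates show the remaining scatter. We have no good reason to doubt the dose ratio.

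Sink conditions mean that saturation of the medium is not capping release, and the blanks check that we are not counting polymer-derived peaks as drug. We can take the threefold difference at face value.

We conclude that, between these two loadings, the amount released in a week rises roughly in proportion to the drug loaded. Both formulations release about the same fraction of their content over that period, so the 10% patch delivers about three times the dose into the medium, with no sign that the extra drug makes release disproportionately faster or slower.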